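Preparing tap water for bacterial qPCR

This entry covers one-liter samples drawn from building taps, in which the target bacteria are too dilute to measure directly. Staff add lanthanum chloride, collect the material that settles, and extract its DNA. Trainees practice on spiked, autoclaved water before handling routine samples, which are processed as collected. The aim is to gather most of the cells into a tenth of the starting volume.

1. Dissolve sodium bicarbonate to 20 mM (1.68 g/L) first. Without it, lanthanum may give no enrichment in non-autoclaved water, even when practice runs succeed. Adjusting pH between 7 and 9 is no substitute.
2. Add lanthanum chloride to 0.2 mM, mix for 20 minutes and settle for 60, so that flocs carry cells down.
3. Remove and save the upper 90%, then homogenize the remainder for even sampling.
4. Assay both phases of spiked, fresh water for each species, because capture varies and supporting evidence is limited. Finding only about 10% of the target in the retained tenth means failure.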